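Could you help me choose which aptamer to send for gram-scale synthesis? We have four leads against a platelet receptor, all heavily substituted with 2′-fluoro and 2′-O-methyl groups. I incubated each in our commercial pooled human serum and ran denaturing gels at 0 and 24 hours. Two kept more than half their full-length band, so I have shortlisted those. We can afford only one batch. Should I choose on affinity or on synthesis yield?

Shortlisting by 24-hour survival in one pool is common, but half-lives can differ more than tenfold between human sera, so another bottle might change your shortlist. Before ordering, retest all four in at least three separate human sera that have not been heat-inactivated, sampling from five minutes to 24 hours. Run pegaptanib's unPEGylated oligonucleotide alongside as a clinically validated benchmark. Within each serum, divide each lead's half-life by the benchmark's. Keep leads that reach a ratio of at least one in the most reactive serum and last long enough in the others. Then weigh affinity and yield.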